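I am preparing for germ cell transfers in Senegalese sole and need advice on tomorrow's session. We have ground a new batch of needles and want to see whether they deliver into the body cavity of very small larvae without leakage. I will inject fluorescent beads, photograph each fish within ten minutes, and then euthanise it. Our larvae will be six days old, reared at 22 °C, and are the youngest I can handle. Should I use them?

Go ahead with the six-day-old larvae. Using the youngest fish becomes a problem when living germ cells have to colonise the gonad. For that purpose, sole are best injected as metamorphosis begins, around day 10 at your temperature. You are looking at inert beads minutes after delivery, so colonisation plays no part, and small larvae are exactly what your question requires.

Calibrate each needle to deliver about 13 nL, and confirm that its opening is 40–60 µm and passes the beads freely. Anaesthetise the larvae for one minute in seawater containing 75 mg/L MS-222. Inject into the body cavity, rinse off any external beads, and take the photographs after the same interval for every fish. Image a few uninjected siblings with identical settings so that you can recognise autofluorescence.

For each needle, divide the number of larvae that retain beads in the cavity by the number injected. Note leakage and gut punctures separately, and regrind or discard needles that repeatedly tear the body wall.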